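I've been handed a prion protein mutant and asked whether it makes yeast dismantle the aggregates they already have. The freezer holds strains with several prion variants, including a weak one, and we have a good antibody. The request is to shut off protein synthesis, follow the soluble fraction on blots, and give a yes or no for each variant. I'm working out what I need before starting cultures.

Above all, I must judge the mutant against what wild type does over the same interval. Aggregates keep taking up monomer once synthesis ends, so I expect the weak variant's soluble pool to drop. A level signal in the mutant could mean enough release to offset that whole drop. If I demanded a rise, I'd wrongly say no. Each variant needs its own baseline, since readily fragmented ones may not drop at all.

I'll pair strains with two wild-type copies against strains with one wild-type and one mutant copy, matching variant and total expression. A wild-type pilot will set the interval, starting from about 100 minutes.

With at least five replicates, I'll sample each log-phase culture and split it between cycloheximide alone and cycloheximide plus 3 mM guanidine hydrochloride, which inhibits Hsp104. Then I'll sample again.

I'll measure soluble protein as what enters the gel after incubation in 2% SDS at 53°C, and total protein after boiling. If I pellet aggregates instead, I must verify that the supernatant signal is monomer, because polymers get smaller during treatment.

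For each culture and treatment, R is soluble after divided by soluble before. My yes needs two statistically supported differences. Mutant R must exceed wild-type R in cycloheximide alone, and guanidine must pull mutant R down. That returning decline would argue against protein that simply can't join aggregates. Wild type with guanidine will show me the inhibitor's general effect.

On semi-denaturing agarose gels, I should see polymers shrink with cycloheximide and be larger with guanidine included.

I won't insist on curing, since colony color can stay unchanged and heritable aggregates can even multiply. Before saying no, I'll raise the mutant-to-wild-type ratio.

My report will call this indirect evidence of release, without claiming a rate or net clearance. The approach rests on one Sup35 mutant and a kinetic model, so my own controls have to carry the conclusion.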